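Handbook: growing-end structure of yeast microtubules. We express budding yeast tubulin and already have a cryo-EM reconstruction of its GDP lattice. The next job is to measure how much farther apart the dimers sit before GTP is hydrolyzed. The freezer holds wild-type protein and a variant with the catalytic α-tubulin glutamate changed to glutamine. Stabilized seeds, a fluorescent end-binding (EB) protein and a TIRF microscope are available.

Make the asparagine variant (N) too, and use the glutamine variant (Q) as the minority of a blend. With human tubulin, pure Q assembles too quickly, curves and probably shows only half the cap's expansion.

1. Begin with 2 µM Q, 8 µM N and 1 mM GTP. This ratio comes from human α1B/βIII, so yeast needs its own titration.
2. Measure seeded plus-end growth at fixed total tubulin with about 40 nM EB protein. Cover 5–30% Q closely, with both pure variants and matching wild type as references.
3. Fit speed against Q fraction with a saturating exponential, since the response is nonlinear. Select the fraction giving wild-type speed and straight, evenly labeled microtubules.
4. Compare on-rate, nucleation, persistence length and protofilament number with wild type, because a speed you tuned cannot validate itself.
5. Analyze pellets by mass spectrometry against known mixtures, because incorporation may differ from input.
6. Reconstruct undecorated, 13-protofilament microtubules without symmetrization, since bound EB can shift the spacing. Subtract the yeast GDP rise and report the difference as a mimic's expansion.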